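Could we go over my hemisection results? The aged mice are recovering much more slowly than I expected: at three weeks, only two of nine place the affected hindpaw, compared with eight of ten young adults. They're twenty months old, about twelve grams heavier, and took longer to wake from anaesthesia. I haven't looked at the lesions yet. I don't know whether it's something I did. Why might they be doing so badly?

Age itself is the likeliest reason. Old mice generally recover less well after cord injury, with less sprouting and more inflammation, and twelve extra grams makes weak limbs look worse. Slow waking is also common at that age, so nothing here shows you made a mistake.

The next possibility is larger lesions, since a cut that strays across the midline can markedly delay recovery. Compare the day 1 to 3 scores, if you have them. Similar early deficits followed by divergence favour age, while early weakness in the opposite hindlimb suggests an oversized cut.

Anaesthesia could also have contributed through hypothermia or poor oxygenation, especially with injectables dosed by weight in fat mice. See whether the slowest wakers are doing worst. Next time, use isoflurane titrated to effect, usually 1.5 to 2%, hold them at 37°C, and mix ages within each surgery day.

For now, check bladders, weight loss, sores and joint stiffness, and test placing in uninjured aged mice if you have any. If your protocol allows, score weekly to six or eight weeks, adding BMS to distinguish delayed recovery from a lower plateau. Then measure lesion extent blind on serial transverse sections stained for myelin. If aged mice still do worse with matched lesions, you probably have a real age effect, though weight remains a confound.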